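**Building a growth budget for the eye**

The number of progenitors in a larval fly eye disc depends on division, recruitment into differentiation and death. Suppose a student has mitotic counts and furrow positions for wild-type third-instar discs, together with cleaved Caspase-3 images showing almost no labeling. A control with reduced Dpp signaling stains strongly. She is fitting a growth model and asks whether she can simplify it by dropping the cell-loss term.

The term should stay for now. Caspase-3 antibodies can reveal provoked death yet miss normal death, so her bright control does not justify a zero. She should stain sibling discs for cleaved Dcp-1 (1:200) and measure the fraction of pixels labeled in the eye field anterior to the furrow. A band of dying progenitors may appear there, although findings differ between laboratories and she must check her own stock. Specific labeling argues for retaining cell loss, but gives an area rather than a rate. Even two blank stains cannot prove absence, so she should also test whether modest loss changes her predictions.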